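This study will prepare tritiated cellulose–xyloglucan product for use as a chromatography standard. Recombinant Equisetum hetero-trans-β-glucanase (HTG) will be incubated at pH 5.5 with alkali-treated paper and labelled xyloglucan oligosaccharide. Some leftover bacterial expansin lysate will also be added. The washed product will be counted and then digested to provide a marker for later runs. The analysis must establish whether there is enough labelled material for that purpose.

The reaction will remain at pH 5.5, where HTG works well. Expansin's stimulation is slight or absent there, so a study measuring that stimulation would need pH 4.5 and matched empty-vector lysate. This study needs only the product, and expansin's share in making it does not matter.

We will count a washed portion, subtract an equivalent inactive-HTG blank, and scale the result to the whole batch. No conclusion about expansin will be drawn. The batch will proceed to digestion once its net radioactivity covers the planned chromatography runs.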